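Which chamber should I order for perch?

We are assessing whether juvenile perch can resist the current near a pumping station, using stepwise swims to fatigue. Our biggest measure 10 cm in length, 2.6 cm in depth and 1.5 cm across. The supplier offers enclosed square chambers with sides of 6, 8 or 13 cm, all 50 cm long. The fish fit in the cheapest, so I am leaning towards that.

Buy the 13 cm one. Divide frontal area (π × depth × width / 4, here 3.1 cm²) by chamber area, and your options give roughly 9%, 5% and 2% blockage. Engineering figures call for about 2%.

The cheapest passes the traditional 10% rule, yet could read a fifth to a quarter low, probably because water speeds past the body and fish shorten their strokes even with room to spare. Correcting for solid blocking leaves most of that error.

The middle chamber is only a cautious fallback. Evidence is thin and comes from carp, so verify it against the largest using similarly sized perch.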